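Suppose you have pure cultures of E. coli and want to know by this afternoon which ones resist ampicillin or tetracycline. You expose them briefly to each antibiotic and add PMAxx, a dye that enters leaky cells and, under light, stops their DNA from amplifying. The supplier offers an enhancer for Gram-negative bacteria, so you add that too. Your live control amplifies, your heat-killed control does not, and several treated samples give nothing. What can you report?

For the ampicillin negatives, you can report only "indeterminate." After that drug, the enhancer can make resistant cells look as dead as boiled ones. Perhaps mild wall stress helps it admit dye, though that explanation is untested. Your controls cannot warn you, because neither saw ampicillin.

Should you throw the enhancer away? Then tetracycline can fool you in the opposite direction. Susceptible cells keep amplifying, presumably because halting translation leaves their membranes sealed. You must choose the dye conditions drug by drug, using exposed strains whose answers you already know.

Bring a resistant and a susceptible strain to around 10^7 CFU/mL. Give each 30 minutes at 37°C, with and without drug, using final concentrations of 16 µg/mL ampicillin or 8 µg/mL tetracycline. Now split everything three ways: no dye, 25 µM PMAxx, and that dye plus 1× enhancer. Allow ten minutes in the dark, then ten under the lamp on ice. Carry heat-killed and no-template controls along.

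For colorimetric LAMP, convert absorbances to signal-to-noise as (sample − blank)/(no-template control − blank). A positive exceeds the no-template mean plus two standard deviations on that same scale.

Here is the decision that matters. Pick the condition in which the resistant strain, after the drug, still looks alive, while the susceptible strain goes negative. You will probably pick dye alone for ampicillin and dye with enhancer for tetracycline. Check by qPCR, subtracting Ct without dye from Ct with dye. Exposed resistant cells should resemble live ones, and susceptible cells should show a bigger difference.

From then on, run both exposed strains every time. If either misbehaves, withhold the call, correct the conditions, repeat, and confirm by broth microdilution.

The evidence here is narrow, and even matched conditions sometimes miss resistance. Treat your calls as presumptive until you have validated them locally. Resistance mechanism may matter, and these settings are unproven for other drugs, other species, mixtures or sparse samples.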